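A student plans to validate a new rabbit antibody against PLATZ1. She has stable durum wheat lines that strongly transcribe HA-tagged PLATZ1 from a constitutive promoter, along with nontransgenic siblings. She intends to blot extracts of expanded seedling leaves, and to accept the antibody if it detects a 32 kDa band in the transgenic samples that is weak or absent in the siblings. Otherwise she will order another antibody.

Question 1. Why could this plan reject a good antibody?

Answer. Expanded leaves of such plants make tagged PLATZ1, but it stays below detection, in part because the proteasome degrades it. Even a working anti-HA antibody gives an empty lane.

Question 2. What should she load?

Answer. She should add shoot apices with their unelongated nodes at the four-leaf stage, or stems beginning to elongate. The native gene is active there, and the tagged protein is detectable without inhibitor, possibly through slower turnover. She should load equal total protein, include matching sibling tissues and a positive control, and probe duplicate blots with anti-HA and the new antibody.

Question 3. How can she check the leaves, and what decides the antibody's fate?

Answer. She can incubate leaf protoplasts from a transgenic line with 50 µM MG132 or DMSO alone, extracting at zero, two and four hours. With inhibitor, the HA band appears by two hours and then strengthens. She should judge the new antibody only on extracts where anti-HA finds the protein, and keep it if it specifically detects the same band.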